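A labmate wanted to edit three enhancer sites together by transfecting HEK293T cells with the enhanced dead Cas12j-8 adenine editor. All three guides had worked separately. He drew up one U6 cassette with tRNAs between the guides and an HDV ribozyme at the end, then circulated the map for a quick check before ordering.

Most people would add those elements first, because Cas12j cannot process arrays in vitro without active RuvC. Yet in HEK293T cells this editor performs about as well with plain three-spacer arrays as with single guides, and it keeps editing without the ribozyme. He should start with just three repeat-spacer units between U6 and the terminator. Evidence is limited, so he should compare that with the single-guide plasmids, separately and mixed, at equal editor and total guide DNA. Processing elements become worth trying only if the array trails the mixture beyond replicate variation.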